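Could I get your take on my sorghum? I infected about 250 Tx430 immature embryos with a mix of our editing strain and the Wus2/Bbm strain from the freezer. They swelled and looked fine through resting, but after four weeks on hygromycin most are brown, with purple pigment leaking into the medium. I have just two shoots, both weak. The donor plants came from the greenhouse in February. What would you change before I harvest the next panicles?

My best bet is that stressed embryos from winter donors were finished off by phenolics and selection. Purple pigment is sorghum's usual stress response, and untransformed tissue should die, so the real problem is how little grew through.

Use well-lit, unstressed plants at about 28°C by day, and take 1.5 to 2 mm embryos. Add 1% PVPP to the media, subculture every 7 to 10 days, and move tissue sooner if pigment appears. If you used more than 20 mg/L hygromycin, try 15, and allow 10 to 14 days of rest.

The other suspect is the morphogene strain, since swelling doesn't prove it worked. Restreak it on selection and check the plasmid. Also check which promoter drives Wus2, because helping neighboring cells takes strong expression. Axig1:Wus2, common in vectors designed to carry the cargo themselves, is probably too weak. If that's what you have, switch to a helper with PLTP driving both Wus2 and Bbm, at nine parts editing strain to one part helper. Failing that, try mixing your strains 1:1. Either way, screen out integrated morphogenes later.

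Next time, include three controls of 25 embryos without hygromycin: uninfected, morphogene strain alone, and your mix. Browning in the uninfected set points to donors or medium. No somatic embryos by two weeks with the morphogene strain points to that strain, though a weak Wus2 vector can pass this test. If all three thrive, check delivery with a reporter, then adjust selection. Conventional callus transformation remains a sound fallback for Tx430.

Meanwhile, move your two shoots to hygromycin-free rooting medium and genotype them once they recover.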